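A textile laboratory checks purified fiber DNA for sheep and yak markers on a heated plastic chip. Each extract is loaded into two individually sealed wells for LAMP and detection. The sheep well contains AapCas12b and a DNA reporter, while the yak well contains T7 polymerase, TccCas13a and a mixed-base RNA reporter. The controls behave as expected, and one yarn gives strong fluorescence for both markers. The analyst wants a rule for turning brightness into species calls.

Subtract the matching no-target background from each well and judge each result against its own threshold. This rule follows from which enzymes can reach each reporter.

Fluorescence is background plus the light from cleaved reporter. For the DNA reporter, write D = D₀ + S, where S comes from sheep-activated Cas12b. For the RNA reporter, the general expression is R = R₀ + Y + X, where Y comes from yak-activated Cas13a and X from any cutting by Cas12b.

The term X matters when both enzymes occupy one solution, since activated AapCas12b can cleave mixed-base RNA while sparing poly(U). Not every shared reaction shows it, so anyone building one should check the RNA channel with the Cas12b target alone.

On this chip, the wells are individually sealed and the yak well contains no Cas12b. Therefore X = 0, which gives S = D − D₀ and Y = R − R₀. No different enzyme, reporter or extra correction is needed. If both values exceed their established thresholds, report sheep and yak DNA in the yarn.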